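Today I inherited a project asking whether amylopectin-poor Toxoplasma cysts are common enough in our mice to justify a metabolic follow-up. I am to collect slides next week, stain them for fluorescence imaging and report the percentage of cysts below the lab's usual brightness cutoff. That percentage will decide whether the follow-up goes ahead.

A rushed count could overstate how many cysts are depleted. If I fixed and parked my slides in methanol at −20 °C, their periodic acid–Schiff signal would be muted. Broad trends would remain, but well-stocked cysts could slip under the cutoff. Alcohol is unnecessary anyway, because water does not dissolve these granules.

I will instead fix with 4% paraformaldehyde in phosphate-buffered saline for 30 minutes and store in that buffer alone at 4 °C. No correction factor for methanol is established, so I must also confirm that our cutoff came from identically prepared slides.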